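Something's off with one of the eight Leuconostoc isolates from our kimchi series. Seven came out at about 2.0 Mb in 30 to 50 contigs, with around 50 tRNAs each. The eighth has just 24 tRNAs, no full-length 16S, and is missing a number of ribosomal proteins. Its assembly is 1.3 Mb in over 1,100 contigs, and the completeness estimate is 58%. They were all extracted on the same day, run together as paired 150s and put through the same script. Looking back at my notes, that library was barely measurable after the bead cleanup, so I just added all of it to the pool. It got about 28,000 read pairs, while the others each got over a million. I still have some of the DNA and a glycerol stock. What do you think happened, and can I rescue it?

The library almost certainly failed, leaving too little coverage. Your 28,000 pairs give about 4x, against 150x or more for the others, which explains the fragmentation and missing genes. It should be easy to rescue.

1. Check the remaining DNA by Qubit and NanoDrop. If it's plentiful and clean, suspect loss during cleanup, such as aspirated or overdried beads.
2. If it's scarce or dirty, streak the stock on MRS at 25 to 30 °C and re-extract from one colony, using 20 mg/mL lysozyme for an hour at 37 °C. Avoid sucrose, which encourages dextran.
3. Make a fresh library, check its concentration and size before pooling, and aim for a million pairs.

If a spare lane slot is weeks away, a commercial nanopore genome is a quick alternative.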